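An alteration aimed at one function often hits two, and the intended target takes all the blame.

In certain enzymes that load isoleucine onto transfer RNA, a mutation that disables error correction also slows loading. Nobody knows why, but the reduced turnover can be mistaken for lost correction.

On HIV's envelope, a mutation that fills a gap in the sugar coat is used to identify antibodies against that gap. It also blocks antibodies to an adjoining site, so the gap seems more important than it is.

**Exercise**

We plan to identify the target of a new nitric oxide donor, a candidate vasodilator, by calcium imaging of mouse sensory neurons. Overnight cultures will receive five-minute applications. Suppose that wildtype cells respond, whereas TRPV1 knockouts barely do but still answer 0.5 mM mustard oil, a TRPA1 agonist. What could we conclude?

**Solution**

The inference rests on one deletion, which may disable more than its target. TRPV1 matches error correction or the gap, and TRPA1 matches loading or the adjoining site, in pattern only. Calling the drug TRPV1-selective could overlook TRPA1.

With the donor SNAP, deleting TRPV1 can almost eliminate TRPA1 responses, perhaps through lost upkeep, despite working mustard oil responses. Evidence is narrow, labs disagree, and lidocaine and hemin escape this collapse, so for our drug it is only a suspicion.

Measure amplitudes and counts in wildtype cells given 1 µM BCTC (against TRPV1) or 100 µM AP-18 (against TRPA1) three minutes early. Responses surviving only BCTC implicate TRPA1. Then seek their return in knockouts after ten minutes of 100 µM forskolin with 50 µM m-3M3FBS.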